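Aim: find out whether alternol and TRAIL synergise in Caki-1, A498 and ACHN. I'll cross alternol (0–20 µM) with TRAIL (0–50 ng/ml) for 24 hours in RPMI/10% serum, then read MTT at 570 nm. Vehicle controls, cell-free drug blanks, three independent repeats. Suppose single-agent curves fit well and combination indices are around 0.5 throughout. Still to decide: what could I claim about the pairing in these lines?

MTT measures the reduction of tetrazolium to formazan by metabolically active cells, so the signal reflects how much viable culture remains after 24 hours. Vehicle wells define 100%, and the cell-free blanks check for colour or dye reduction from the drugs themselves. The combination index compares the doses needed together with those needed alone for the same effect. A value of 1 means additivity, and 0.5 means that the pair needs about half the dose that additivity predicts. Good single-agent fits and three independent repeats make a gap that large convincing.

Might long-term culture have made these cells respond differently from fresh tumour cells? It might, but that would only affect a claim about patients' tumours. My question concerns these three lines, and I am measuring them directly, with single agents and combinations tested in the same cells.

I could therefore claim that alternol and TRAIL synergistically reduce viability, measured by MTT at 24 hours, in Caki-1, A498 and ACHN across the concentrations tested, with combination indices around 0.5.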